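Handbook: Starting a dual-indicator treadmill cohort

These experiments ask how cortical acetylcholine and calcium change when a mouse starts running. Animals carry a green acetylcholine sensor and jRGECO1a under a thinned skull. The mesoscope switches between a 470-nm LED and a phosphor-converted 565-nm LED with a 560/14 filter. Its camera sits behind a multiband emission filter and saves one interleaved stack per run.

1. Install a 450-nm longpass on the 565-nm source. Its violet side peak, near 425 nm, can penetrate the 560/14 and make the green sensor glow during red frames.
2. Image a green-only mouse under that source with and without the longpass, because the leak's magnitude is unknown. Darkening beyond normal transmission loss confirms it.
3. If it is confirmed, redo earlier runs, since their calcium traces include green fluorescence.
4. Only then interpret red frames or subtract them from green, because both uses assume they contain jRGECO1a alone.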